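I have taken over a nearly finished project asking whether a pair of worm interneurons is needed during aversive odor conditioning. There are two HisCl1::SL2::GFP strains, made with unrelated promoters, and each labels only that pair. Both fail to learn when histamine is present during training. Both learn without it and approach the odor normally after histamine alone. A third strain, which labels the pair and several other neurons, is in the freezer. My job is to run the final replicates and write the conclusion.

Is there any reason to thaw the third strain? Selective drivers can mislead when they leave learning intact, because compensation by other cells or weak silencing can hide a contribution. In that situation I would find a broader line with a defect, knock down HisCl1 in the candidate neurons, and look for recovered learning.

Here, two independent selective drivers already block learning. There is no negative result to explain, and unseen expression in some other cell is unlikely to be shared by unrelated promoters. I can finish with the ordinary design.

1. I will confirm the GFP pattern in the working stocks and grow both strains alongside nontransgenic controls of the same age.

2. I will divide food-deprived animals of each genotype among buffer alone, odor alone, 10 mM histamine alone, and odor with histamine. Conditioning will last 90 minutes, at the odor concentration already used in this project.

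3. I will wash each group three times and test it on plates without histamine, so that the neurons can recover for the choice assay.

4. I will count plates blind to treatment and calculate the chemotaxis index as animals at the odor minus animals at the control spot, divided by the total scored. Replicates will be independently conditioned populations spread over several days.

5. I will run a two-way ANOVA for each strain and examine the interaction between odor exposure and histamine. That term asks whether silencing changes the effect of training.

6. I will verify that the controls still hold, including normal learning in nontransgenic worms given histamine.

If the replicates agree with the existing data, I will write that activity in this pair is required during conditioning for normal aversive learning of this odor. I will make no claim about other odors or appetitive training. The third strain can stay frozen.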